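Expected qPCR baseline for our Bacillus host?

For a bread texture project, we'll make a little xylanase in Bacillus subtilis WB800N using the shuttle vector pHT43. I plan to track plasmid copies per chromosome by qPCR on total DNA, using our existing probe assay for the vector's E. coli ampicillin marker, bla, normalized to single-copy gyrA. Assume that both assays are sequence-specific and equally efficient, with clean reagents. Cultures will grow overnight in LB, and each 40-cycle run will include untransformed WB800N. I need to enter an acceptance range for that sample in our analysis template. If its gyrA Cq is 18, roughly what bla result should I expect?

The assay counts bla sequences, whereas the template will interpret them as pHT43 molecules. Those are equivalent only if the host contains no bla of its own. Clean reagents exclude the familiar background from polymerase preparations, and sequence specificity excludes the native Bacillus beta-lactamase, which is quite different from the E. coli marker. For wild-type strain 168, no amplification would be the sound expectation.

WB800N, however, is heavily engineered. It has eight inactivated protease genes and several introduced resistance markers, including a neomycin marker inserted into an earlier chloramphenicol marker. Such constructions commonly use E. coli plasmids carrying bla. A clean double crossover discards the backbone, but a single crossover retains it, and the written genotype need not say so. Retention could easily go unnoticed because this marker is not used for selection in Bacillus. Untransformed therefore does not establish that the strain is free of bla, and a perfectly specific probe would detect a chromosomal copy just as well as a plasmid copy.

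The numerical consequence is large. With equal efficiencies and comparable thresholds, one retained copy would amplify alongside gyrA, near cycle 18, rather than as a trace signal beyond 35. The position of gyrA near the replication origin could delay bla relative to it in growing cells, but overnight culture should keep that difference within about a cycle. A template demanding a negative result would then reject every valid run, and transformant estimates would be about one copy too high.

Expect a bla Cq near 18, and enter 17 to 19 provisionally. This reflects a risk of retained chromosomal vector sequence, which I consider only somewhat more likely than not. Before locking the range, verify it on DNA from a WB800N stock never exposed to pHT43, and subtract the measured host bla/gyrA ratio from transformant values.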